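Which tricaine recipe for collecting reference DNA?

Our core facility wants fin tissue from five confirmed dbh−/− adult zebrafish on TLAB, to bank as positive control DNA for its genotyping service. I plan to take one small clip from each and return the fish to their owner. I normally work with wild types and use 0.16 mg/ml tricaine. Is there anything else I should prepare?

Best answer: Make your bath 0.08 mg/ml. Adults with that genotype often die after clipping at your normal strength, but survive half of it. This hasn't been formally tested and is known for only one allele on TLAB, so log how your five recover and whether they survive. Confirm that each is unresponsive before cutting, handle it gently and keep its exposure short. If they stay under for the clip and live, keep that recipe. If they remain responsive or any die, stop and ask your vet to review the anesthetic and handling.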